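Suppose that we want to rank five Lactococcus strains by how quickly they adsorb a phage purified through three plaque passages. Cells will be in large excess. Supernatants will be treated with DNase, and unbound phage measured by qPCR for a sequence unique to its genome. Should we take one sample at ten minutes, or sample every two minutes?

Loose DNA is the obvious concern, but the DNase removes it.

Less obviously, a property is being assigned to one isolate on the strength of repeated picking. If the assay responds to several agents, their behaviour is merged. Two unrelated phages can survive three passages together, which is why plaque-based host ranges need support from genome assembly and microscopy.

Merging requires a signal that either phage could give, and this assay has none. A companion would go uncounted, and with cells in large excess it would not compete appreciably for receptors.

Choose the ordinary time course, since one late sample can make fast and moderate binders look alike. Include a cell-free control, plot the logarithm of the unbound fraction against time, and rank the initial slopes after dividing by cell density.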